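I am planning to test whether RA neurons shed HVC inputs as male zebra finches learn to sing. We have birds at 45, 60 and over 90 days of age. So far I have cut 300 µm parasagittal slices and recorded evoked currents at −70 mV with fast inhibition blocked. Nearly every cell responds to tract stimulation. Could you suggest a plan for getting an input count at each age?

Each evoked current is the sum of contributions from axons that still run unbroken from your electrode to the cell. Although HVC and RA lie at similar distances from the midline, their connecting fibers can leave a parasagittal slice, so a responsive cell may have lost much of its input.

Change the cut first. Bisect the brain, mount each half dorsal side down on a 26° slope, and take 300 µm sections. Use the one richest in RA and incoming fibers, stimulating about 1 mm dorsal to the nucleus.

That angle has only anecdotal support. Try it against a flat cut of the opposite hemisphere in pilot birds, looking for a higher maximal current without a change in single-fiber size. Standardize the better geometry, since uneven damage across ages could pass for pruning.

For counts, average successful responses at 25–75% failures, then find the plateau that a threefold stronger stimulus cannot raise. Divide each plateau by the mean single-fiber current for that age. The result assumes linear summation and is a minimum.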